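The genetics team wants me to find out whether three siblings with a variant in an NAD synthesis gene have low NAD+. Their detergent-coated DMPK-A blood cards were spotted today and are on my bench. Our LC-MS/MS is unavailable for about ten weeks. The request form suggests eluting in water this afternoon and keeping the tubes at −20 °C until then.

Extracting today makes sense, since NAD+ disappears from cards. Freezing in water alone does not, because even with detergent-coated paper the level can grow by about half, probably through surviving enzymes. An affected child could then look normal, and I could not repair the result afterwards.

So I will elute with labelled internal standard and immediately mix each 50 µL with 100 µL of acetonitrile, reaching 67% before freezing. Little is known about deficient blood, so before reporting I will test low samples fresh and after equal storage, requiring agreement within 15%.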